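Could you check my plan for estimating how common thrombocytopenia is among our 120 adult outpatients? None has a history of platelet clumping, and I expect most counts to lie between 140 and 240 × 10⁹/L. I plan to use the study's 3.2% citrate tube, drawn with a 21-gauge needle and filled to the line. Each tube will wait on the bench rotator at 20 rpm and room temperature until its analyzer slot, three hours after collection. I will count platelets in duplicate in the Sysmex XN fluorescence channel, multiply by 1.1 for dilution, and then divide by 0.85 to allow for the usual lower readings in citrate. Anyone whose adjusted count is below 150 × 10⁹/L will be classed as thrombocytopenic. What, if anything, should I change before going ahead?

Several possible sources of error are already controlled. A 21-gauge needle is suitable, filling to the line fixes the anticoagulant ratio, and multiplying by 1.1 reasonably corrects the dilution. The fluorescence channel distinguishes platelets well from red cell fragments, and room temperature avoids cold activation.

The doubtful step is treating the remaining citrate shortfall as a constant. Citrate leaves more free calcium than EDTA, so platelets can form small aggregates during storage, and three hours of rotation may encourage this. The loss varies with time and between people. A negative clumping history does not exclude it, and duplicate counts would simply repeat the same error.

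Could dividing by 0.85 still be adequate for a prevalence estimate? Someone with a true count of 165 × 10⁹/L and 75% recovery would be reported as 165 × 0.75 ÷ 0.85 = 146, and wrongly classed as thrombocytopenic. Someone at 140 with 95% recovery would be reported as 140 × 0.95 ÷ 0.85 = 156, and missed. These recoveries are illustrative, but the errors need not cancel. With more patients expected just above 150 than just below it, scatter alone would tend to inflate prevalence, even if the factor were right on average.

Counting sooner would reduce the loss but leave the factor unverified. The main reason to choose citrate is EDTA-dependent clumping, which is rare and is not suspected in these patients.

The plan should therefore change to a K₂EDTA tube drawn at the same visit, mixed by inversion and counted in the same channel without either correction. The three-hour slot can stay. As a precaution, low or clump-flagged results should have a blood film examined before classification. This is very likely to give a more reliable prevalence, probably a lower one, although the size of the difference cannot be predicted.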